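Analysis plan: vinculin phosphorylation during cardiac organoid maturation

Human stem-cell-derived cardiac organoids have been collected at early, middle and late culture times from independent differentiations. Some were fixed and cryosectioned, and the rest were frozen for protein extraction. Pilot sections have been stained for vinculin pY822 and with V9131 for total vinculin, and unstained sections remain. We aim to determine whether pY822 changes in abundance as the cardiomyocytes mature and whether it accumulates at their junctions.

Step 1. Define every measurement region independently of V9131. We will stain for pY822 alongside alpha-actinin, to outline whole cardiomyocytes, and N-cadherin, to mark junctions. Cytoplasm will be the remaining cardiomyocyte area outside nuclei.

This choice matters most because a total antibody can miss the phosphorylated pool. In fixed developing mouse heart, pY822 is largely in cytoplasmic puncta unlabeled by V9131 or V4505, so a vinculin mask can remove most of it. A conformational explanation is plausible but unproven. Whether human organoids behave similarly must be tested here.

Step 2. Establish specificity by epitope removal. Non-phosphorylatable Y822F organoids will be the preferred control. If they are unavailable, we will compare phosphatase-treated with buffer-treated sections, repeat the stain with a second pY822 antibody, and describe this evidence as weaker.

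Step 3. Acquire single confocal planes at high magnification with constant settings. Fields will be selected on alpha-actinin and will include cell interiors. Figures will present individual channels, merges, and insets extending from cytoplasm to border.

Step 4. Determine whether V9131 labels the validated signal in co-stained sections. Puncta that pass Step 2 will be retained whatever the answer.

Step 5. Quantify abundance as mean background-subtracted pY822 intensity over the full cardiomyocyte area, with thresholds fixed from negative controls. Each differentiation will count as one replicate.

Step 6. Quantify location as R = mean junctional pY822 / mean cytoplasmic pY822, using corrected intensities. Values consistently above one will indicate junctional enrichment. We will assume neither pattern beforehand, because localization depends on context. Pixelwise pY822/V9131 values will not be interpreted as the fraction phosphorylated, since the channels may represent different molecules.

Step 7. Cross-check the time course on denaturing immunoblots, dividing the phospho-band by the total vinculin band. If the trends disagree, we will review the controls and the contribution of non-myocytes before drawing conclusions.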